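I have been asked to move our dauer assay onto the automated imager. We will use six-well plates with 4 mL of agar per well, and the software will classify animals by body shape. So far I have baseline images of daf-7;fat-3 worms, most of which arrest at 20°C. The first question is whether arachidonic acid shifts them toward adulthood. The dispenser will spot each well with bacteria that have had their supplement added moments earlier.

The camera changes the scoring, but the lipid still goes into the food at the last minute, so I should order methyl arachidonate. Delivered this way, the free acid can fail at a dose where the ester rescues, presumably because the ester crosses membranes better. No amount of imaging would expose that false negative. The sodium salt would be convenient to dispense, but it becomes the same species as the acid in buffer and may fail too.

I will make a 100 mM stock in ethanol (31.9 mg/mL) and freeze it under inert gas. The dose refers to the agar, so each well needs 50 µM × 4 mL ÷ 100 mM = 2 µL, mixed into its bacteria immediately before spotting. Control wells get 2 µL of ethanol. I will keep cholesterol at 13 µM and image at 72 hours.

The evidence for the ester's advantage is narrow, so some spare wells will get the free acid for comparison. If nothing shifts, I will measure arachidonate or its products in washed worms before calling it inactive.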